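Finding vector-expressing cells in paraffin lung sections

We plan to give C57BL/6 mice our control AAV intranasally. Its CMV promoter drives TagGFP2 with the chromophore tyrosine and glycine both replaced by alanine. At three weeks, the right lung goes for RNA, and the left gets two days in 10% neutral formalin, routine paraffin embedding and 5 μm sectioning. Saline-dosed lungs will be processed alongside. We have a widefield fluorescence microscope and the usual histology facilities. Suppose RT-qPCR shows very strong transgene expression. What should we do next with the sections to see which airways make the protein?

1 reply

The tempting move is to dewax a section and look in the green channel, so consider what could glow. Formalin, solvents and hot wax usually weaken GFP fluorescence, while fixed lung has plenty of its own from elastin and blood. Very strong expression can sometimes overcome that, though results differ between labs. Your construct, however, lacks the tyrosine that supplies the chromophore's aromatic ring and the glycine needed to form it. There is no green fluorescence to preserve, so more expression, longer exposures or frozen sections would gain you nothing.

The polypeptide should still be detectable. Two substitutions among roughly 240 residues, both buried, leave nearly all potential antibody sites intact. The mutant might fold less well or turn over faster, but a polyclonal that recognizes denatured protein does not need an intact barrel. The larger sequence difference is between TagGFP2 and EGFP, which come from different Aequorea species, so an arbitrary anti-GFP reagent, particularly a monoclonal, carries some risk of missing it.

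Two days in formalin will mask some epitopes, but that is within the range ordinary heat retrieval handles. As for the RNA result, it comes from homogenized tissue on the other side, and intranasal delivery can be patchy. It makes staining worthwhile without predicting which airways will be positive. In situ hybridization would locate nucleic acid, leaving your question about protein unanswered.

I would go straight to immunohistochemistry with heat retrieval, a rabbit polyclonal, peroxidase detection with the usual blocking, DAB and a light hematoxylin counterstain. Brightfield avoids the autofluorescence and shows airway anatomy clearly. Choose an antibody specified to recognize TagGFP2, and stain the saline lungs in the same run so that background in epithelium and macrophages is not scored as expression. I am virtually certain that direct fluorescence would fail, and reasonably confident that this stain will give you the map you want.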